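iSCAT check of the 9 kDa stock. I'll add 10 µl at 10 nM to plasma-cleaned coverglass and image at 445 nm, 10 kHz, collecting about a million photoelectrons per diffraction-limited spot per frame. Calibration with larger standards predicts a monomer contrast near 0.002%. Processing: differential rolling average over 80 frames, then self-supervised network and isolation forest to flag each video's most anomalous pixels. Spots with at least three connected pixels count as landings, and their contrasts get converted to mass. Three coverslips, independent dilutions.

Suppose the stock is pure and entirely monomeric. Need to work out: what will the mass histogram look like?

The histogram depends first on whether a single landing rises above shot noise. A million photoelectrons gives a fractional noise of 0.1% per spot per frame. Averaging 80 frames reduces this to about 0.011%, and subtracting two such averages raises it to about 0.016%. The predicted monomer contrast is 0.002%, so the signal-to-noise ratio is roughly 0.13. On this calibration, one standard deviation of noise corresponds to about 70 kDa. Factors of two from spot definition or fitting cannot close that gap.

The next question is whether the algorithm could count background as protein. A network can suppress structured background, but it cannot recover information absent from the photon counts. Residual speckle has the same shape as a landing, and rolling averaging gives random fluctuations a similar rise and fall in time. Requiring three connected pixels removes isolated pixel defects but passes these correlated features. Because the isolation forest flags each video's most anomalous pixels, it will return candidates even in buffer. Real molecules will land frequently at 10 nM, but will barely alter which spots are selected.

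The histogram will therefore most likely show a noise population shaped by the detection threshold, with no genuine 9 kDa peak. If contrasts are measured from the differential images, excursions of three to five standard deviations would appear at roughly 200–350 kDa, with a sharp lower edge and a declining upper tail. Denoised contrasts could give smaller, equally meaningless masses. All three coverslips could agree, making pure monomer look reproducibly aggregated.

Buffer-only movies processed with identical thresholds, together with a dilution series, should show similar apparent masses and counts that fail to track concentration. Reaching a signal-to-noise ratio of five would require roughly 1,500 times more photons, or about 12 seconds per averaging window, when drift and overlapping landings would dominate. SEC-MALS or analytical ultracentrifugation is the better check of this stock.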